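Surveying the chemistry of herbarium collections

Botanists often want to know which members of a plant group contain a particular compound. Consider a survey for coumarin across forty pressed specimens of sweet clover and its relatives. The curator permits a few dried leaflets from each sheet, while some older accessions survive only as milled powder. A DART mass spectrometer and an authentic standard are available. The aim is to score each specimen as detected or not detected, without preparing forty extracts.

A pressed leaflet invites handling with forceps, but in heated gas it may brown and flake. Like milled material, the flakes can enter the inlet and contribute ions to later specimens. Both forms therefore need a porous barrier that confines the tissue while transmitting desorbed molecules.

With gloved hands, halve a 7 cm circle of cellulose filter paper by folding, then fold again. Seat 10 mg of leaflet or 20 mg of powder in the apex and clamp the cone closed. Mount the apex on the gas axis in a 3 cm gap, at a fixed height, with the holder clear of the flow.

Use positive mode and 3 L/min helium for 30 seconds. Initial gas and grid settings are 350 °C and 50 V for leaflets, or 200 °C and 350 V for powders. Measure empty cones at each setting and after intense specimens.

The barrier often weakens minor ions, so non-detection does not establish absence. The settings are provisional: confirm that a known positive exceeds a signal-to-noise ratio of 3 in triplicate before consuming scarce material.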